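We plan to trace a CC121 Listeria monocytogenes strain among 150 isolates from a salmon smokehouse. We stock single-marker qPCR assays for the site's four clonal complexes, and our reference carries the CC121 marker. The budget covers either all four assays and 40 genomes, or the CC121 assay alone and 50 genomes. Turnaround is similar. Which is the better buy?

With one assay, everything hangs on a single recognition site. Relatives without it look just like strangers. Cell biologists face something similar when one membrane dye fills fine tubules poorly, possibly through uneven partitioning, and real protrusions go unscored.

Your ten extra genomes would all come from positives, so any niche occupied by marker-negative relatives would stay hidden. That is only a possibility for CC121, but it happens in CC9, where lmo1118 can be absent from isolates nearly identical to a positive reference.

Buy the four assays, and discard only isolates clearly assigned to another complex. Set Ct cutoffs locally, just above known true positives at matched DNA input. Test CC121 negatives sequentially, then confirm the species of those still unassigned and sequence them. Their genomes should reveal whether your marker misses anything. Spend the remaining places on CC121 positives.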